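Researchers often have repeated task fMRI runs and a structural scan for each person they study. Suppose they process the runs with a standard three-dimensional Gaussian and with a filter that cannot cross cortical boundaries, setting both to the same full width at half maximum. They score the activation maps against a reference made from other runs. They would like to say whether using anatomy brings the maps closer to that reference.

**1. Why would a higher score for the bounded filter leave the matter open?**

Width describes how far signal spreads along the connections available. Cutting connections reduces how many voxels contribute, so the filter may win just by blurring less. Where cortex is one voxel thick, a kernel two voxels wide averages roughly a third as many voxels as it would in a volume.

**2. Which comparisons should be added?**

The researchers need unsmoothed maps and a Gaussian that removes equally much noise. They should feed many unit-variance white noise images through each person's actual processing, resampling included, and take N = 1/variance across outputs at every gray matter voxel. They then shrink the Gaussian until the median N values agree, repeating this at several widths. Real noise is spatially correlated, so they should also compare residual variances.

**3. What would justify crediting anatomy?**

The bounded filter should score better at the same N when Dice, correlation and absolute error are plotted against it. If the curves coincide, the amount of averaging is explanation enough. If unsmoothed maps score best, the better filter only did less damage.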